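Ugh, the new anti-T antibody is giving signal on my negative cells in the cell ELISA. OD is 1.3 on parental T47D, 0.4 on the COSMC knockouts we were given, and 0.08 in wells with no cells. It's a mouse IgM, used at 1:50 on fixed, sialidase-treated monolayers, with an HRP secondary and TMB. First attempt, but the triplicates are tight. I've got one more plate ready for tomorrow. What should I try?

Titrate the antibody first. IgM is sticky on fixed cells at 1:50, and your threefold difference suggests it is recognising T. Try 1:50, 1:150, 1:450 and 1:1,350 on both lines, blocking for an hour in 2% BSA and washing five times gently with 0.05% Tween. Choose the best parental-to-knockout ratio that keeps a useful signal.

The next suspect is background from the secondary or cellular peroxidase, which cell-free wells can't reveal. Include secondary-only and TMB-only wells for both lines. If TMB alone gives colour, quench future plates with 0.3% hydrogen peroxide for 20 minutes. If colour needs the secondary, dilute it further or use a cross-adsorbed, mu-specific one.

The knockouts could also be a mixed pool, or the antibody could cross-react with their abundant Tn. Even a complete knockout may make a little T if it expresses COSMC2, which appears to be a weak backup chaperone. Include both lines without sialidase, plus an irrelevant mouse IgM matched to your top concentration. If that IgM also gives about 0.4, you're seeing stickiness. Knockout signal that exceeds it and rises with sialidase points to glycan binding.

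In that case, stain spare wells with a fluorescent secondary. A few bright cells mean you should sort or reclone. Uniform dim staining suggests Tn cross-reactivity or a little residual T, and O-glycosidase after sialidase should remove only the latter. If it is residual T, a knockout of the synthase, C1GALT1, is the stricter negative. Meanwhile, ask the donor lab whether the line was ever cloned.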